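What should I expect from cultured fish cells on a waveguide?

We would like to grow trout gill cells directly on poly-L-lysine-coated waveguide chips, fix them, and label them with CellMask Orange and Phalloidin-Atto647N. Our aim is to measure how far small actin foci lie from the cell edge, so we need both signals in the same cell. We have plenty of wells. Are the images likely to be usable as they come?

Best answer: Fluorescent material on a waveguide surface receives the strongest excitation, so deposits stand out. In thin tissue cryosections on chips coated like yours, phalloidin plus CellMask can give dense bright spots resembling actin puncta, for reasons still unknown. Phalloidin alone doesn't, and using Atto565 instead is no cure. For cultured cells, treat this as a risk to test. Do expect some separate background from the lipophilic dye sticking to the chip.

Set up wells with phalloidin only, CellMask only and both. Record all channels at identical settings, at low and high magnification, over cells and bare surface. Spots in a single-stain well point to that stain's own aggregation, sticking or bleed-through. Bleaching the membrane dye may improve contrast, but don't count on it to remove spots.

If no spots appear, co-stain. If they need both stains and stay outside cells, mask them. If they overlap cells, excluding them could lose real foci, so image actin without CellMask and hold off on the edge distances, which separate chips can't supply.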